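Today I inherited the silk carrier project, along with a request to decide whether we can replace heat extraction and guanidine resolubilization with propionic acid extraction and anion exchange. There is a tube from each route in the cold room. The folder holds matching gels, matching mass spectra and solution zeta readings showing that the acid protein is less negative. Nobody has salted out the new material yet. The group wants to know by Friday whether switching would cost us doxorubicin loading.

My first thought is that less negative protein will bind less cationic drug. But the drug meets spheres, and assembly can reverse the charge ranking. Acid-extracted silk that skips guanidine can give spheres about twice as negative, with over half again the loading. I can't answer from this folder, so making spheres is the priority.

Before using up the stocks, I'll run circular dichroism on both at 1 mg/ml, matched because dilution increases disorder. Extra beta-sheet in the acid stock might hinder packing and change which residues are exposed, though nonprotein contaminants could also be responsible. Spectra of finished spheres could hide the difference.

Next I'll mix one volume of each stock, at equal concentration, with ten volumes of 2 M potassium phosphate at pH 8. After washing, I'll measure zeta potential in 10 mM NaCl and get electron micrographs. If the acid spheres are more negative and porous, I'll provisionally expect them to load more.

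The deciding test is 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous doxorubicin, with net-neutral rhodamine B in parallel. Loading is (initial concentration − supernatant concentration) × volume / sphere mass. A gain for doxorubicin alone would point toward electrostatics rather than just extra surface.

If the acid stock loads better, I'll recommend keeping it as it is. What if the group dislikes its larger spheres? Lowering the silk concentration will shrink them, though I shouldn't expect it to equalize charge. For small, smooth spheres like our old ones, I can precipitate with 20% ammonium sulfate, dissolve in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. I would then remeasure charge and loading, since matching appearance doesn't establish either.

The evidence behind my expectation is slim, and hydrophobic binding probably contributes too. Friday's answer will rest on my own loading numbers, and release will need its own experiment.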